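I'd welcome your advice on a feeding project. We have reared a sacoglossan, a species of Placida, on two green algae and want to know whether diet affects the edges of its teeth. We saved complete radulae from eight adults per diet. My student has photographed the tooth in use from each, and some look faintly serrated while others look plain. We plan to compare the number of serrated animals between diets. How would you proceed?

Such pictures can arise from differences between animals or from sampling one tooth in a mixed radula. Elysia can carry denticulate old teeth alongside a smooth active tooth, so check whether your Placida does too.

Before comparing diets, survey both limbs by SEM, including every accessible, fully formed tooth down to the oldest. Score each by position as denticulate, smooth after tilting, or unscorable. Compare diets using each animal's denticulate fraction of scorable teeth, limb by limb. Report mixed radulae explicitly, since they make single-tooth labels unreliable, and do not assume wear caused them.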